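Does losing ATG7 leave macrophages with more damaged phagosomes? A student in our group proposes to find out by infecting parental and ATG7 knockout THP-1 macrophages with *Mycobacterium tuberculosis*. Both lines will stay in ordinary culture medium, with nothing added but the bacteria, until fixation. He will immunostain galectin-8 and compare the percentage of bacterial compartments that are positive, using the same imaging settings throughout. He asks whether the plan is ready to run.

The plan is sound. The question for any damage marker is whether the manipulation could stop it from arriving at a damaged membrane. That happens to galectin-8 when Mtb-infected human macrophages receive 50 μM BAPTA-AM. The chelator damps the local Ca²⁺ signal needed for recruitment, so the staining disappears despite continuing damage, which then has to be read from a galectin-3 co-stain.

His cells, however, will be in plain medium with no chelator. Deleting ATG7 blocks LC3 lipidation, and galectin-8 still gathers on damaged phagosomes when lipidation is lost. The marker therefore works in both lines. It is also the more sensitive choice under these conditions, as galectin-3 labels fewer phagosomes and tends to arrive later. Switching would only cost him events that he wants to count.

He should go ahead as proposed, divide galectin-8-positive bacterial compartments by all bacterial compartments in each line, and use that proportion to compare phagosome damage between the genotypes.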